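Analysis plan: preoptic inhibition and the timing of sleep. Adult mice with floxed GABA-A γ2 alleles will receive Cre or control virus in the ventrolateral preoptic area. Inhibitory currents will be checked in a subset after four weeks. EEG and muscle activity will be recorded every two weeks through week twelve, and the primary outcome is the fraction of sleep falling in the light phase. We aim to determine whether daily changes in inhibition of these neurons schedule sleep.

Verify neuronal survival through week twelve before interpreting any EEG. Use cleaved caspase-3 and reporter-independent counts at weeks four, eight and twelve, including Cre-injected wild types. Early currents are insufficient, because adult γ2 deletion can leave neurons overactive at one month and dying by two or three. That evidence comes from the paraventricular nucleus, so preoptic survival needs checking.

Treat sleep changes accompanying cell loss as possible lesion effects. Test rhythmic inhibition by replacing γ2 in adults with a constitutive copy, confirming flat, near-normal expression, retained currents and endpoint survival.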